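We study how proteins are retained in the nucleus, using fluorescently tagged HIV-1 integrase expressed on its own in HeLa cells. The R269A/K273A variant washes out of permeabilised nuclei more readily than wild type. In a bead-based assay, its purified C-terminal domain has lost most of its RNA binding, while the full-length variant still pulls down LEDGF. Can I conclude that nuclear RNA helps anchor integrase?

Your washout happens in human nuclei, which contain INI1/SMARCB1. This chromatin-remodelling subunit binds integrase through the same C-terminal residues as RNA, and your substitutions impair the two interactions to a similar degree. Either loss might release the protein. LEDGF uses another site, so that pull-down cannot distinguish them.

Add an INI1 arm to your bead assay. Test GST-tagged domains against His-SUMO-INI1(183–304) and biotinylated TAR RNA side by side, at roughly 100 mM NaCl and at concentrations below the wild-type plateau. Subtract background, then divide mutant by wild type for each partner. Use W235F as the control that retains both and W235E as the one that loses both. Then blot for INI1 in immunoprecipitates of full-length integrase from your cells.

Only a variant that loses RNA while keeping INI1 within the normal replicate range counts as RNA-selective, and yours is unlikely to qualify. Whether either partner anchors integrase in your cells remains open. Seek independent evidence, for example by asking whether RNase releases wild-type integrase while INI1 stays in place.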